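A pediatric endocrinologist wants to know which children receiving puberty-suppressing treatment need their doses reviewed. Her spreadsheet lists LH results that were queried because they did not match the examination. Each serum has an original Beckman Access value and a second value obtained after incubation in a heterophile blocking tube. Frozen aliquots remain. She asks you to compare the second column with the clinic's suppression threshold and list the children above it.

The list depends on what that column measures. Let L be true LH, b the platform's scale factor, and I any interference. An untreated result is U = bL + I. If blocking only removed positive interference, the treated result T could not exceed U except through noise.

On this assay, however, the tube can add its own signal A, possibly because its mouse antibodies interact with the anti-mouse particles. Thus T = bL + remaining interference + A. Usually A is negligible, but in a substantial minority it lifts results 2- to 40-fold. Those children could appear unsuppressed, and subtracting an average A would not rescue them.

To detect A, calculate T/U. Two measurements with coefficient of variation CV differ by chance up to about 1.96 × √2 × CV, so flag |T/U − 1| > 2.8 × CV. Roche Cobas results barely respond to the artifact, so measure both aliquots there. A Beckman-only rise points to A and must not prompt a dose change. Its frequency is poorly established, so count it locally.

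Build the list from untreated results checked across platforms, using assay-appropriate thresholds and investigating disagreements first.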